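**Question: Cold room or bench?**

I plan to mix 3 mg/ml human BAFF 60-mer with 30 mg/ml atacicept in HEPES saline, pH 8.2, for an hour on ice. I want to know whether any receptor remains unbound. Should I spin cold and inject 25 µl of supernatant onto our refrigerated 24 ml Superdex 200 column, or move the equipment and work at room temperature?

**Best answer**

Overloading is the obvious worry at that concentration, but 25 µl carries under a milligram, which this column handles easily.

You are also discarding a pellet before measuring, which distorts a result if the thing being sought can leave with it. With these proteins, nearly all the complex precipitates on ice. Anyone wanting coated particles has to keep that pellet, redissolve it at room temperature and run the column at room temperature.

You, however, are asking only whether unbound receptor is present, and that stays in the supernatant. The complex can drop out entirely without changing your yes or no. Use the refrigerated setup as it stands: spin cold, inject the supernatant, and look for a peak where atacicept alone elutes.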